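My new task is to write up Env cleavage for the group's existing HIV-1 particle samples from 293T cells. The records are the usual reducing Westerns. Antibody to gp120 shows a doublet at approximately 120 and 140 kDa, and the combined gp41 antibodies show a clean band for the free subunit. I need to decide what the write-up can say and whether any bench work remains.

Some bench work does remain, because nothing here shows that our gp41 reagents recognize precursor. Strong staining of the free subunit can coexist with undetected gp160, and combining antibodies offers no guarantee. Since gp160 can travel at 140 kDa, I will write "putative uncleaved gp160" and make no claim that cleavage is complete or even predominant.

Above all, I need an antibody to the membrane-proximal external region. Provided our Env retains the epitope, I will blot with 2F5 at 2 µg/ml beside Env-negative particles and a similar amount of reference gp160. Any specific staining that picks out the slower band and spares the faster one argues for precursor. If the reference fails to stain, a blank settles nothing.

For support, I will look for 60 and 90 kDa anti-gp120 products after exhaustive PNGase F digestion, and for preferential GNA binding to the slower band. How widely cocktails miss precursor is unknown, so each strain gets checked. Afterward, the faster band's share of the unsaturated, background-subtracted anti-gp120 doublet will give me an approximate cleaved fraction.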